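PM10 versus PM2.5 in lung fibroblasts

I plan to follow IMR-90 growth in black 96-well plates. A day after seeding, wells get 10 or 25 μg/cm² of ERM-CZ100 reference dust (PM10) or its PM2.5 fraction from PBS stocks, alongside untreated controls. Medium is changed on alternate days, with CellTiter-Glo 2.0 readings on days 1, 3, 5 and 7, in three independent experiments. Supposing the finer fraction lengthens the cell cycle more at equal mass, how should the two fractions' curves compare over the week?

Let's start with what a longer cycle does. If we take illustrative doubling times of 30 hours with PM10 and 36 with PM2.5, the PM2.5 wells hold about 90% as many cells after one day, 75% after three and 63% after five. The difference compounds while both populations have room to grow.

Now we should ask whether light tracks those cells. Dust can absorb luminescence, and stressed cells can die or change their ATP content. Our top dose is about 8 μg per well, which might plausibly cost some percent to a few tens of percent of the signal. That could distort a small day 1 difference, but optical loss should be a roughly fixed factor and would not produce a steadily widening gap. Adding each dust to an ATP standard would size it. Death or altered ATP content would matter for proving the mechanism, but to hide the assumed slowing, PM10 would need to kill substantially more cells, or PM2.5 would need to raise ATP per cell considerably. We have little reason to expect either.

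We also have to allow for contact inhibition. A week gives IMR-90 cells roughly four to six doublings, so densely seeded wells could plateau and let slower cultures catch up. That would mainly affect the last reading.

So we expect the curves to start close together and then separate, with PM2.5 rising more slowly than PM10 at equal mass and untreated controls highest. The gap should be clear by days 3 to 5, probably larger at 25 μg/cm², and should persist to day 7, narrowing only if the faster wells reach confluence.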